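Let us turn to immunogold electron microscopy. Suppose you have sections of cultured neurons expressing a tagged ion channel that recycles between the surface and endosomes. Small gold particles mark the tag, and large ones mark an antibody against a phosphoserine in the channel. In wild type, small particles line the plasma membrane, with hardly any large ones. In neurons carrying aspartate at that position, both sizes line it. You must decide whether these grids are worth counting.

You might discard them, but both patterns can come from good labeling. Small gold counts all channels, whereas the phosphorylated ones may be briefly passing through endosomes. Aspartate, if your antibody recognizes it, provides an epitope that no phosphatase can remove, so it labels even at the surface. Check that recognition on a blot beside wild-type, dephosphorylated and alanine proteins. Then block recycling before fixation and count surface and endosomal gold separately. If wild-type endosomes gain large particles alongside small ones, and identically treated alanine and knockout neurons do not, trust your labeling.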